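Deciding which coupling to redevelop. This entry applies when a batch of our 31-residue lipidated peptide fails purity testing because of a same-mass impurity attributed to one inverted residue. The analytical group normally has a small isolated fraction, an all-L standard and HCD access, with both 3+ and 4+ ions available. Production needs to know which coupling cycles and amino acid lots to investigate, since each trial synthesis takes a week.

1. Isolate 4+, because choosing the right cycle depends on locating the residue. The 3+ ion has less mobile protons and may fragment fully, yet can hide the site. Evidence is limited, so check with a known central epimer if available.
2. Record about twenty spectra per sample at 20% normalised collision energy, under identical conditions, to measure scatter. Independent standard runs should agree.
3. Match b and y ions within 10 ppm, keeping charges separate, and divide by their summed intensity to remove loading differences.
4. Subtract standard from impurity for each doubly charged y ion, the most informative series, and apply a t-test.
5. Take the strongest significant gain, y(n). Shortlist about three residues including 31 − n and 30 − n, because the enhanced cleavage lies one or two bonds C-terminal to the inversion.
6. Confirm with a synthetic epimer, then investigate that residue's coupling and raw material. Remember that synthesis runs from the C-terminus.
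7. Clear no cycle on a flat profile, because sites near the termini can escape detection.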